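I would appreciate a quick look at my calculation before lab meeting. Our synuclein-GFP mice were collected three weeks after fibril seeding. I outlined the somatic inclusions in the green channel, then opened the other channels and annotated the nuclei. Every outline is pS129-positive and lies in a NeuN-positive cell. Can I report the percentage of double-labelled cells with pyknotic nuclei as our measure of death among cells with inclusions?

Yes, go ahead. Double labelling undercounts death when it excludes GFP inclusions without pS129, which often accompany pyknotic nuclei. You drew your outlines from GFP and all of them stained, so the requirement removes nobody. Your hosts are also all neurons, which leaves no long-surviving astrocytes to dilute the figure.

Divide the pyknotic double-labelled cells by the total double-labelled cells in each mouse, multiply by 100, and summarise with mice as the replicates. Present it as the percentage of inclusion-bearing neurons that were pyknotic at three weeks.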